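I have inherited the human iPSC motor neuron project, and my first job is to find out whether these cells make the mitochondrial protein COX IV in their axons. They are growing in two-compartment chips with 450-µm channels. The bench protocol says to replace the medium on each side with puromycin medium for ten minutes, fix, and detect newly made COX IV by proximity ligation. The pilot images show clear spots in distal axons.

The words "on each side" matter, because the somata get labelled too. Somatic puromycin alone can generate axonal spots across 750 µm in 15 minutes, and my chips require no greater speed. That evidence covers only one protein, so I need to test COX IV myself.

I'll pulse just the axons, keeping their fluid level lower, fix immediately and verify that somata stay blank. In sister chips I'll reverse the arrangement and count what appears in axons. I'll believe in local synthesis if axon-only labelling beats inhibitor background with blank somata, especially if it also beats the reversed arrangement.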